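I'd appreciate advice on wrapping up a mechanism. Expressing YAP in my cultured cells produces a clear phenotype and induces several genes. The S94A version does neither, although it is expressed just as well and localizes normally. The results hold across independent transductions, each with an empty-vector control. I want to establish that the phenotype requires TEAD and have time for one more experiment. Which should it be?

Deplete every expressed TEAD paralog together in cells carrying wild-type YAP, with matching vector and control-shRNA groups. Once CYR61 and ANKRD1 have dropped, divide YAP's effect over vector after depletion by its effect with control shRNA. Near zero in healthy cells favors a requirement, while near or above one weighs against it.

Your mutant implicates only a region of YAP, because S94A also reduces association with serum response factor. In mammary cells, it can block IL6 induction and mammosphere formation, both of which rise when TEAD is depleted.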